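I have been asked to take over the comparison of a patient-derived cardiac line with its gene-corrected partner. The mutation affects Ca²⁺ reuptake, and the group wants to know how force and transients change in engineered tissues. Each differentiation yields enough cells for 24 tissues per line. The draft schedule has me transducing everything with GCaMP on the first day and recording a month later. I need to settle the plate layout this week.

GCaMP reports Ca²⁺ by binding it, and it keeps binding between recordings. A month of that might relieve stress in the patient tissues while costing the corrected ones some force. If I transduce everything, I could shrink the very difference I want, and replication would never expose it.

So each set of 24 becomes eight untransduced, eight empty-vector and eight sensor tissues, with matched viral doses and recording conditions, repeated over independent batches. My headline number will be 1 − R from untransduced tissues, where R is mean patient force divided by mean corrected force.

After checking empty vector against untransduced, I will calculate I = R(sensor) / R(empty vector). Above one suggests masking. Its interval comes from the genotype-by-vector interaction on log force, with batch included. Absolute forces will show which line shifted.

Transients from the sensor arm may reflect partly rescued cells, so I will cross-check with brief Fura-2 loading of sensor-free cells.

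The precedent is narrow. If my intervals exclude meaningful distortion, I can drop the extra arms.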